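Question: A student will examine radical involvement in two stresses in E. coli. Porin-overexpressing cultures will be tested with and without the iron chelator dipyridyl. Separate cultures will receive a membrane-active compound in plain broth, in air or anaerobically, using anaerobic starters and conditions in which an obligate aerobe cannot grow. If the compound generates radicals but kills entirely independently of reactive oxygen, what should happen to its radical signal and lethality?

Model answer: Leaking oxygen is the obvious concern, but the aerobe's inability to grow addresses it. The project also involves a chemical suppressor and a membrane stress, and a suppressor that is safe alone can backfire in injured cells. Dipyridyl can increase such a compound's radical signal, DNA damage and killing. Published outcomes are mixed, so anyone combining them should verify that the signal falls and cross-check anaerobically.

That interaction needs both substances in the same cells. Here dipyridyl goes only into the porin cultures, so it cannot affect the compound's comparison.

Without oxygen, the signal should largely disappear while killing remains undiminished. The student can read that in the usual way, as showing that the compound does not require reactive oxygen to kill.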